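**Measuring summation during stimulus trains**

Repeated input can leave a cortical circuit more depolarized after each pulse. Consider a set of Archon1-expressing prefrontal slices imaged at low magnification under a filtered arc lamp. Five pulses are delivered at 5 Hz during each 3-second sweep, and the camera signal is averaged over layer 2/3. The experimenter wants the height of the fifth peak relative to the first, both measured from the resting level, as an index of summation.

This ratio depends heavily on the baseline. A falling baseline lowers the fifth peak more than the first and can make summation look like depression. It is tempting to dismiss the risk because Archon1 is known as photostable, but that description comes from single cells under intense red lasers. Lamp-lit tissue can be dim and lose several percent per sweep, potentially more than the evoked response and more than with ArcLightD or chi-VSFP. Lamps excite Archon1 weakly, so fading autofluorescence may be responsible, although this has not been established.

Proceed as follows.

1. In each field, acquire sweeps without pulses, keeping illumination and duration unchanged. Reserve at least one for validation.
2. Before any filtering, find the percentage loss, 100 × (F_start − F_end) / F_start. Report resting brightness and absolute loss too, since a dim image inflates percentages.
3. Image unlabeled slices through each filter set to estimate the background's share of brightness and fading.
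4. Subtract the unstimulated trace from the train trace and divide by resting fluorescence. Alternatively, subtract an exponential fitted outside the responses. Population signals need roughly 150 ms to fall to 37% of peak, or about twice as long with ArcLightD, so exclude the whole train and several such intervals afterward.
5. Apply the identical correction to the reserved sweep and confirm that it becomes flat. Distrust any slow feature no larger than the residual.
6. Measure both peaks on the corrected trace and take their ratio.

Assess sensitivity separately, because an indicator that drifts badly can still give large responses. The expected drift rests on little evidence and can vary with excitation wavelength and expression, so the sweeps from step 1 should always take precedence.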